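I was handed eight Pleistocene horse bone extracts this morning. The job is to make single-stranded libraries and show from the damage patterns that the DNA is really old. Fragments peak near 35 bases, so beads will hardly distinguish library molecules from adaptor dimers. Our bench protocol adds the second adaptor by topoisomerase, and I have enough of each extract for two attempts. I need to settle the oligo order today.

My first thought is a uracil adaptor, with UDG and APE 1 to destroy dimers. But UDG also removes the uracils that authenticate these bones. Would copying first protect me? I can't count on it. The second adaptor joins the original strand, and the copy is completed only after digestion. I could lose the 3′ C-to-T rise and be falsely reassured by normal yield, mapping and 5′ damage.

So I'll skip both enzymes and order a dSpacer, a stable abasic mimic, in place of the uracil near the first adaptor's 5′ end. The oligo must be short, 5′-phosphorylated and HPLC-purified.

I'll ligate, copy with Taq, add the second adaptor and purify. The PCR mix, with a uracil-tolerant polymerase, gets five minutes at 72°C for nick filling before denaturation.

The price is weaker dimer suppression at tiny inputs, so I need a blank and dilutions of my richest extract. Since the supporting evidence is slim, I'll sequence that one lightly and look for C-to-T at each end before committing the other seven.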